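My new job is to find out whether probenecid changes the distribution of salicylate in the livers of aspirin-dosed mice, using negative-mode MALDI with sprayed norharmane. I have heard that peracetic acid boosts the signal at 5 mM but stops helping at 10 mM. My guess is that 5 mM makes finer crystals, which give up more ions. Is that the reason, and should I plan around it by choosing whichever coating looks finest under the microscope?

The effect is real and I should plan around it. With salicylate spotted onto mouse liver, 5 mM yields something like 1.5 to 3 times the plain signal, 1 mM changes little, and 10 mM gives back everything gained. Livers from mice given aspirin also read higher with 5 mM.

My explanation is less secure. The crystals are indeed smallest and look most uniform at 5 mM, and that is likely part of the story. But the additive might work through ionization chemistry, with the crystals changing incidentally. I will therefore use the microscope only to judge whether coverage is even enough for my pixel size, and choose the concentration from ion intensity.

First I need serial sections of untreated liver, each carrying an equal dried drop of 1 mM salicylate. The base solution is 10 mg/mL norharmane in 70% acetonitrile plus 0.1% trifluoroacetic acid, made fresh. Three spray runs will use it alone, and three will include 5 mM peracetic acid. I will set the sprayer to 70 °C, 0.1 mL/min, 1000 mm/min, 2 mm spacing and 20 passes.

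Next I will read raw counts at m/z 137.02 and ask whether the additive leads by more than the run-to-run scatter. If it does not, I will find out whether the stock is at its stated strength, then move to 2, 3.5 and 7 mM, always against the base solution. Big jumps are no use, since going from 1 to 10 mM would hide the benefit entirely. Should nothing help, the additive stays out, however nice the crystals look.

Finally, a difference in additive concentration between groups could pass for an effect of probenecid. Provided the spots confirm the gain, I will coat sections from both groups side by side, from the same accurately prepared 5 mM batch.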